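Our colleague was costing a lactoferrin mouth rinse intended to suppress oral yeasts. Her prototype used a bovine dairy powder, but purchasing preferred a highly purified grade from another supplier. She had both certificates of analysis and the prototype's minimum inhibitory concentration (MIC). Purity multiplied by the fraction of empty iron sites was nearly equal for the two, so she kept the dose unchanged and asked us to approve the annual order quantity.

The order should wait. Largely intact lactoferrin can be about 16-fold weaker than fragment-rich powder despite similar binding capacity, even after iron removal. Fragments are the likely reason, although the evidence is limited and correlational. She should look for them by SDS-PAGE at 2 and 100 μg per lane, then prepare untreated, iron-depleted and iron-loaded portions of each product. After remeasuring protein and iron, she should determine all MICs together. Comparing within products reveals the iron effect, and comparing depleted products reveals the source effect. The order should follow the measured MIC of the material as it will be used.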